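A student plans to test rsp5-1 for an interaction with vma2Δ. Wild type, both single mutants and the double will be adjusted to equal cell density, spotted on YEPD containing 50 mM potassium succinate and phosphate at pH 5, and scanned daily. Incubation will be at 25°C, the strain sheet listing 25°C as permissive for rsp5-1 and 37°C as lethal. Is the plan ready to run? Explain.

Model answer: Unequal loading is the usual objection to spot tests, but the densities here are matched.

The weakness is that a condition has been excluded on a description that specifies no medium. Whether a conditional mutant survives depends on its whole environment, so a limit recorded elsewhere may not apply.

Omitting 37°C would make sense if rsp5-1 couldn't grow there, because no further defect could be seen. On these plates, however, the omission discards an informative condition, and the student could miss a strong interaction.

By an unknown mechanism, pH 5 YEPD suppresses both rsp5-1 and glc7-12. The single mutants grow at 37°C, whereas their doubles with a vma deletion grow very poorly. The student should therefore incubate a duplicate plate of all four strains at 37°C. Wild type and rsp5-1 should also go on unbuffered YEPD at both temperatures, to confirm the usual sensitivity. An interaction is shown when the double's fitness, relative to wild type, falls well below the product of the singles' fitnesses on the same buffered plate.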